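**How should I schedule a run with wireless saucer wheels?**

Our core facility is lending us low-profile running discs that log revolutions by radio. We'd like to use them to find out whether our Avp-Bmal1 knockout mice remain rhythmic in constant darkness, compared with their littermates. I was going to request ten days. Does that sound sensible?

**Best answer**

Ask for about four weeks. On 12-cm wheels, most knockouts of one such line lose detectable rhythms after around 10 to 20 dark days, so watch for that on discs too. Keep equipment and prior lighting identical across genotypes, and compare periodograms from the final week.

Most of that line seem to stay faintly rhythmic on home-cage sensors, which could reflect either the assay or differing cohorts and scoring. Findings aren't uniform across labs, so track your own mice's motion with and without discs before declaring them arrhythmic.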